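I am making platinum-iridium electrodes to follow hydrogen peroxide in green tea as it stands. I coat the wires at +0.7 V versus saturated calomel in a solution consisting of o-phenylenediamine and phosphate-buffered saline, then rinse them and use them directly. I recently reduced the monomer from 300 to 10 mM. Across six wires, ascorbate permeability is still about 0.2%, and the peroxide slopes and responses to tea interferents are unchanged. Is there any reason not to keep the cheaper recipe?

Keep the 10 mM recipe. Dilution is a concern when glucose oxidase must be trapped in the growing film, because active loading can collapse while the barrier stays sound. Evidence for that is mixed, and anyone making such sensors should compare glucose responses at both concentrations.

Your bath contains no enzyme, and the platinum detects peroxide directly, so you have no loading to lose. The film seals itself even at a few millimolar, and you have already measured what matters. Carry on with your routine peroxide calibration and interference checks for each batch.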